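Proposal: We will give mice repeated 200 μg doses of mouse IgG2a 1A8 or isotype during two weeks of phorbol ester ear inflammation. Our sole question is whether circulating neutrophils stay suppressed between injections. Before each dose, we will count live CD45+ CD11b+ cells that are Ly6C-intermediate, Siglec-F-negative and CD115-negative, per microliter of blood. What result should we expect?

Review: An anti-rat response often undermines prolonged depletion, but your murinized antibody largely removes that concern.

Eliminating one population can be accompanied by growth in another, which confuses any endpoint that both can feed. This regimen can, for unexplained reasons, raise monocytes in blood and skin. Were you measuring thickening, such a rise would require a repeat with a regimen verified to spare monocytes, perhaps rat 1A8.

Your mice may well develop that monocytosis, but it cannot distort your answer. Blood monocytes are CD115-positive and fall outside your gate, and a count per microliter has no leukocyte denominator for them to swell. You are also attributing no inflammatory outcome to the missing cells.

Expect neutrophils to be nearly absent, provided that the dosing interval is short enough, which your sampling will reveal. Proceed with the single regimen, and report the depleted-to-control ratio at each time point.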